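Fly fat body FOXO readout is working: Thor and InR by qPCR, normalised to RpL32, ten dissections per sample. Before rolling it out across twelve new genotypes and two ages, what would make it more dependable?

Controlling feeding state will buy you the most, because Thor and InR respond within hours of food withdrawal. Rear at a fixed larval density, keep sex and mating status consistent, and flip onto the same batch of fresh food 24 hours before collection. Dissect in the same two-hour window each day, taking flies straight from food and getting each sample into lysis buffer or onto dry ice within about 15 minutes. Flies queuing in empty vials are a starvation experiment.

Next, add two reference genes, since ribosomal protein transcripts can shift with age and nutrient signalling. Try Act5C and alphaTub84B alongside RpL32 in your most different genotypes at both ages, then use the geometric mean of the stable ones. I'd also add a third target such as bmm, because Thor responds to ATF4 as well. Treat with DNase and confirm primer efficiencies of 90 to 110 percent.

Keep ten dissections per sample and aim for four replicates from independent bottles or crosses. That's 960 dissections before controls, so work in blocks, ideally with one replicate of every genotype per block, in random order and with background-matched controls each day. Stagger crosses so both ages are collected together, and set up spare flies for the older age. Put a pooled cDNA calibrator on every plate, and analyse delta Ct values with genotype, age, their interaction and block in the model.

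Before committing, pilot fed versus overnight-starved controls on 1 percent agar at both ages, ideally with a foxo null. That gives you the dynamic range, the FOXO dependence and the variance to check whether four replicates will do. It also tests RNA yield from old fat body, which is more fragile. If you use abdominal carcasses, remember that muscle and oenocytes come along, and remove the gonads scrupulously.

Finally, confirm your best hits by FOXO immunostaining or by showing that the induction disappears without foxo.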